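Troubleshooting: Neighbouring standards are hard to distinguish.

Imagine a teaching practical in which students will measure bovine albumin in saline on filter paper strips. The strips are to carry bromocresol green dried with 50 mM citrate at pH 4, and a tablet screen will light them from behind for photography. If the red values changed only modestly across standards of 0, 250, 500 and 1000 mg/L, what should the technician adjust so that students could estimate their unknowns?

The usual response is to keep the recipe and boost the image contrast, but that enlarges the scatter along with the signal. The conventional pH itself gives a shallow calibration, so correct the strips.

First, remake the buffer at pH 5. This is the main fix. For albumin in saline on filter paper, bromocresol green responds two to three times as steeply there as at pH 4.

Second, reduce the citrate to 10 mM and use 2.5 mM dye. Keeping 50 mM would sacrifice about a third of the available slope. Adding buffer to hold the pH more firmly makes matters worse, and at 100 mM the response is no longer linear.

Third, make up the unknowns in the same saline as the standards. Samples that bring their own buffer can read falsely high, and would need the pH and citrate strength tuned in that liquid.

Finally, dry a fresh batch of pH 5 strips and have each group photograph its standards and unknowns together, reading the unknowns from the new red-channel line.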